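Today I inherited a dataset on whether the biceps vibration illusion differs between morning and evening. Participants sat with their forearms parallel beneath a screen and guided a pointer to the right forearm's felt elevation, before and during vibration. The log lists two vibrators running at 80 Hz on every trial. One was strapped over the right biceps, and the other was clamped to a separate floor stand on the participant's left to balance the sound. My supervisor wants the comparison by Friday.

A rushed analysis could inflate these illusions by seeing two vibrators and parallel arms, then adding back a loss that never occurred. That loss arises when the other biceps is itself vibrated while the forearms are aligned in front of the body. Its spindle signals then seem to enter the judgement, trimming about 2–3° from the illusion even in a pointing task. In such a setup, I would want the other forearm rotated outward about 90° to minimise its contribution.

Our second vibrator, though, was on a floor stand. It supplied noise, and the left biceps received no vibration in either session. These are ordinary one-arm illusions measured in a consistent posture, so I need neither a correction nor extra conditions.

I will express the judgements as degrees above horizontal, take baseline minus vibrated for every trial, and average within each person and session. Then I will run the usual paired comparison of morning and evening, report the difference with its confidence interval, and describe the arm positions in the methods.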